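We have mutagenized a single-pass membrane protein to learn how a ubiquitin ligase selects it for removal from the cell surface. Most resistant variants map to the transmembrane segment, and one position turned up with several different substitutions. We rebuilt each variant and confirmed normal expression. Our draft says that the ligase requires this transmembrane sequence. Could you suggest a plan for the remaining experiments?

Hold that sentence until you have tested a featureless helix. Even repeated hits at one position may introduce interference into a segment whose native sequence is unnecessary.

Build a version whose whole hydrophobic core is polyvaline, with length, boundary anchors, flanking regions and tail lysines unchanged. Provided it reaches the surface comparably, assay it alongside the original protein.

Normal removal shows that the side chains you replaced are not required. Resistance supports your draft, particularly if a different ligase can still remove the construct. Further point mutants cannot substitute for this experiment.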